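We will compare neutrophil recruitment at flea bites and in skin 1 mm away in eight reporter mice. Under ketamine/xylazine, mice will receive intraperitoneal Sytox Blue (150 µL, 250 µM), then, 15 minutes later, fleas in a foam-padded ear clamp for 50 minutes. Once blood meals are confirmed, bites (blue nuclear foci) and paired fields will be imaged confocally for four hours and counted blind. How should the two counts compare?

Your comparison depends on the blue foci marking bites and on the handling leaving nearby skin reasonably quiet, so I would look first at the clamp. Sytox Blue enters any cell with a damaged membrane, and pressure or abrasion could produce both stained nuclei and neutrophil recruitment. To erase the contrast, though, that injury would have to rival a bite across much of the exposed skin. Gentle foam padding is unlikely to do that, and any mild general irritation is shared by the paired field. Keep both fields away from the clamp's contact edge.

The dye also deserves a thought beyond its job as a marker. If diluted from the usual 5 mM stock, it brings about 7.5 µL of DMSO per mouse, roughly 0.4 g/kg. That is unlikely to abolish recruitment, and the dye itself is largely excluded from living neutrophils. Its emission can overlap a green reporter, but sequential acquisition separates them well, and stationary nuclei look quite different from arriving, crawling cells.

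Ketamine/xylazine can lower skin perfusion and body temperature, which may slow recruitment. Both fields share that effect, and neutrophils still reach skin wounds under this anaesthetic, so with warming and maintained anaesthesia it should affect the size of the response more than its direction.

You should therefore see more neutrophils at the bites than in skin 1 mm away. Probing damages cells and small vessels, producing signals that draw neutrophils mainly from within a few hundred micrometres. Expect a modest, localised accumulation that varies between bites, since the wound is tiny and flea saliva dampens inflammation. Some cells may already be present when imaging starts, because the earliest bites will be about 50 minutes old. The paired fields should stay near background, provided they do not contain another bite.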